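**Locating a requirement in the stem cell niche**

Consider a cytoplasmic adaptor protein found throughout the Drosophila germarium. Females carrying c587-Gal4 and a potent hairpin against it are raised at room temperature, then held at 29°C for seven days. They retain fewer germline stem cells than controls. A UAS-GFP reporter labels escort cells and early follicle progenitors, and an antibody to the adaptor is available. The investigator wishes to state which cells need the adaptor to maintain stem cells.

The candidates must include cap cells. RNAi driven by c587 can nearly eliminate a protein from these cells although they show no GFP, and rearing at 18°C before an adult shift can still leave it reduced. Silencing probably requires less Gal4 than visible fluorescence does, and expression in larval precursors may add to the effect. Because the evidence is qualitative and covers few proteins, each target should be mapped directly.

1. Stain knockdown and control ovaries on the phenotyping schedule, including a sample taken before the shift.
2. Identify cap and escort cells with PZ1444, separating them by shape and position. Inspect the terminal filament too, since its retention of protein is only presumed.
3. For each cell type, calculate fraction remaining = (knockdown intensity − background) / (control intensity − background). Use germ cells, never cap cells, as the internal staining reference.
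4. Confirm the pattern with an independent hairpin.

Assign the phenotype to all depleted populations together. Narrowing it to escort cells requires a second driver or cell-specific rescue, itself verified by staining.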